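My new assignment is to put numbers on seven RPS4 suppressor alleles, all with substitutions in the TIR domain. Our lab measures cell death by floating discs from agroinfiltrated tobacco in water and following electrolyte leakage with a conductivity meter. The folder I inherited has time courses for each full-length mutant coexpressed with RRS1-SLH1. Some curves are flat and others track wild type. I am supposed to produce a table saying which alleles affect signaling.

I cannot mark the normal curves as unaffected yet. An overexpressed pair can kill cells despite a faulty TIR domain, and a meter will faithfully record that death. What I am missing is the activity of each domain by itself.

I will put all seven changes into RPS4 residues 1–250 with C-terminal GFP and infiltrate them without partner or effector. Each leaf will also supply wild-type fragment and GFP-only discs, and I will follow leakage until those controls separate clearly. I will complete the full-length series with RRS1 plus AvrRps4, then blot both formats from tissue sampled before collapse.

The table gets a column for each format. Repeatably lower leakage in either, with normal protein levels, earns the label "impaired." A flat fragment curve beside a normal full-length curve means a TIR defect that the pair conceals. Only alleles normal in both columns remain possible passengers.

It is not well established that every fragment defect matters in Arabidopsis, so I will look for a neutral control and request crosses for split results and possible passengers.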